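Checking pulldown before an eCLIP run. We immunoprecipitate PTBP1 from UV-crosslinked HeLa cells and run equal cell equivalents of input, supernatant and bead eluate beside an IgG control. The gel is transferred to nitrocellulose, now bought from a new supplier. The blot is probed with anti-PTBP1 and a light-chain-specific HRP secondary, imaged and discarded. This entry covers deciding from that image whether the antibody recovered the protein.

The signal here comes from an antibody against protein. Some nitrocellulose products retain non-crosslinked RNA, which matters when you image labelled RNA or extract it for libraries. This blot serves neither purpose, so read it normally.

1. Choose an unsaturated exposure, because saturation hides differences between lanes.
2. Find PTBP1 in the input, which confirms transfer and detection.
3. Compare the supernatant with the input, since depletion indicates how much was captured.
4. Proceed if the eluate shows the expected band and the IgG lane lacks it, as this supports specific recovery.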